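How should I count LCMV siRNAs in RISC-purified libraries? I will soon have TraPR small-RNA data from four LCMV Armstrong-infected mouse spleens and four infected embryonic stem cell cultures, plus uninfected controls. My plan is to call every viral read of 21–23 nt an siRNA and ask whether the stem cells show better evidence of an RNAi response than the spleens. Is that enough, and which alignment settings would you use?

That window alone may overcount. Spleen viral reads peak at 20 nt, owing to reads made of one non-templated 5′ G and 19 bases matching a segment terminus. TraPR enriches them. In stem-cell TraPR libraries, 21-nt terminal reads are plentiful enough to move the apparent siRNA peak to 21 nt. The essential job is to count with and without these reads.

1. Map reads of 18–32 nt against mouse and virus together, with full segment ends and soft-clipping enabled. STAR works with a minimum of 16 matched bases and a maximum mismatch fraction of 0.1. Add up to three clipped bases to the aligned length, count each multimapper once, and scale per million 18–32-nt reads.

2. Tag reads that start at any terminus with the added G, which is a trailing C in reverse-strand records. See whether your reference includes it already.

3. Leave the termini in. Test each strand for 22-nt phasing over the terminal 100 nt and the whole segment, as the latter can mask a local signal. A terminal stack is automatically in register, so you need further steps inward to argue for Dicer. Check internal reads for length, strand and phasing as usual.

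4. For every replicate, compare 21–23-nt counts, peaks and phasing before and after removing tagged reads.

Why do these reads exist? That is only partly understood. The 20-nt species occurs in Dicer-null stem cells, but Dicer independence is not established for the 21-nt reads. Breakdown of viral mRNA ends is one candidate source. Genome and antigenome ends, which gain an extra G, are another, and the longer reads could include real siRNAs.

Step 4 cannot distinguish these origins, and you don't need to know the origin to run it. The uncertainty does mean that filtering is no proven correction. Rule out tagged 21–23-nt reads as siRNAs only if matched Dicer-null cells retain similar levels in total small RNA, normalized to spike-ins and viral RNA load because most miRNAs disappear without Dicer.

Give both counts if removal changes a conclusion, and otherwise stay with the ordinary count.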